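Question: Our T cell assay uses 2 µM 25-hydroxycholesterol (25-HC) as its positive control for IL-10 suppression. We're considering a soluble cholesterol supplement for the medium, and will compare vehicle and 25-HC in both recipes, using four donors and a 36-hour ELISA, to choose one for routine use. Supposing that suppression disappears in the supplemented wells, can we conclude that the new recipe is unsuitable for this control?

Best answer: You have an inhibitor, a pathway's end product and a restored readout, which is often an ambiguous combination. The product might fill a shortage, or it might stop the inhibitor from acting. Indeed, soluble cholesterol can bring back the SREBP-2 target transcripts that 25-HC represses, though nobody knows why. Anyone claiming that the cells were short of cholesterol would have to measure those genes during rescue.

That ambiguity only causes harm when the conclusion depends on how the rescue happens. You are choosing a medium, and a positive control that no longer suppresses is useless by either route. So yes, run the ELISA as planned and compare suppression within each donor. If the supplement abolishes it, keep your current recipe.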